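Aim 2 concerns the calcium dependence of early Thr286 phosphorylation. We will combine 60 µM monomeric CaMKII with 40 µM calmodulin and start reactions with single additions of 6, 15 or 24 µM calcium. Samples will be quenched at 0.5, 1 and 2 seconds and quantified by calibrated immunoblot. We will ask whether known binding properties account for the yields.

Expected yields will come from a calcium-conserving kinetic model that tracks each calmodulin lobe's occupancy, lets all nine loading states bind kinase, and includes subunit pairing and loading-dependent phosphorylation.

We will not derive fully loaded calmodulin from the Adair-Klotz equilibrium equation. In brief, calcium-limited reactions, both lobes are probably rarely full together, and that calculation can inflate yields a hundredfold or more. Restricting binding to fully loaded calmodulin lowers yields only severalfold and cannot compensate. Because these magnitudes are theoretical, we will compute both predictions for each addition and compare them with the blots.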